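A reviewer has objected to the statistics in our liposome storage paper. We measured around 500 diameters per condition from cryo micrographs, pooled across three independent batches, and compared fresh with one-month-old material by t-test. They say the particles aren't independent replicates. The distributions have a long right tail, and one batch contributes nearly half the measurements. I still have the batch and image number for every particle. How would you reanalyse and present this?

The reviewer is right. Your independent unit is the batch, so n is three, but you can fix this with the data you have.

Calculate the mean log diameter for each batch at each time point. Logs tame the right tail, and one summary per batch stops the largest dataset dominating. Assuming the same batches were measured fresh and stored, run a paired t-test on those three pairs. Back-transform the mean difference and its 95% confidence interval to give a ratio of geometric mean diameters. If the batches differed between conditions, use Welch's test on the summaries instead.

A mixed model on log diameter is a reasonable alternative, with storage as a fixed effect and random effects for batch, batch by storage, and image. The batch by storage term is essential, or the original problem returns. With three batches the variances are poorly estimated, so I'd keep this as a supplementary check. Skip the Wilcoxon test, which cannot give a two-sided p below 0.25 with three pairs.

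Present it as a SuperPlot, with individual particles as faint points on a log axis, coloured by batch, and the batch geometric means overlaid and joined across time. Give particle and image counts per batch in the legend. Because fusion may show up mainly in the tail, also report each batch's 90th percentile and show cumulative distributions in the supplement. Use the image numbers to check that a few micrographs aren't supplying all the large particles.

With two degrees of freedom, the interval may be wide and any significance may disappear. That wouldn't demonstrate stability, which requires the interval to fall within a justified margin, such as 10%. If the conclusion hangs on it, more batches will help far more than more particles.

Your response could read: “We agree, and have reanalysed the data with batch as the experimental unit (n = 3), reporting effect sizes with confidence intervals.”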